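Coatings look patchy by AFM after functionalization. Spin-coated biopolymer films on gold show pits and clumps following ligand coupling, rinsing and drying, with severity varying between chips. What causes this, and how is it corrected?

Most likely the film is partly dissolving or lifting during coupling, then collapsing into clumps as it dries. Biopolymers adhere weakly to bare gold, and differences in cleanliness would explain the variation between chips. Clean with UV-ozone for 10 to 20 minutes, rinse with ethanol, and immediately add an anchor layer, such as 1 mM 11-mercaptoundecanoic acid in ethanol overnight for amine-bearing polymers. Attach with EDC/NHS and crosslink the film before coupling.

The next possibility is aggregated ligand or excessive activation, which mainly produces clumps. Filter or centrifuge the ligand solution and reduce the coupling reagent. Buffer residue also leaves bumps, so finish with three brief water rinses and dry under gentle nitrogen.

To distinguish these, image chips from one batch as spun, after buffer, rinsing and drying alone, and after full coupling. Pits already present indicate poor wetting or particles, so clean the gold and filter the polymer. Damage from buffer alone indicates film instability, while damage only after coupling implicates the reagents. Compare pit depth with a gentle scratch to see whether the holes reach gold.

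If you are coupling a small thiol to ultrathin chitosan, excess thiol may displace the film by binding the gold. Run a concentration series and stay below the level where the film becomes thinner than a buffer-only control and its XPS gold signal rises. More sulfur alone can simply mean thiol on the metal.

If the film looks smooth by AFM in liquid, drying is responsible, so keep it wet or dry through graded ethanol. If patchiness persists, couple the ligand in solution, purify, and then coat.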